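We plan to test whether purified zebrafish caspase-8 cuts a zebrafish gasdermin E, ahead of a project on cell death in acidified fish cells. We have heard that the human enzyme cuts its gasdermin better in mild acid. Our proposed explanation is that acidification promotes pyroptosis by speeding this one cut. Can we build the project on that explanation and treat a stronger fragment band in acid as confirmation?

A hasty result would credit the cell response to one step merely because that step improves in a tube. Human caspase-8 does cut gasdermin E markedly better at pH 6.5 than in standard buffer. This likely contributes in acidified cells, but acidity also promotes upstream caspase-8 activation, which could matter more. The cellular dependence on caspase-8 is known for A375 melanoma cells treated with the compound DHN. For zebrafish, these are reasons to check.

1. Mix 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Set portions to pH 7.4, 7.0 and 6.5 at 37 °C, since neutral buffer alone could make a direct substrate look poor.
2. Incubate 2 µM gasdermin with and without 100 nM caspase at each pH as starting amounts. Sample at 0, 30 and 120 minutes to distinguish slow cutting from none.
3. Include a caspase inhibitor and a mutant of the predicted fish cleavage site in separate pH 6.5 reactions. Each should eliminate a specific fragment.
4. Compare the fraction cleaved on one gel to avoid staining differences, and record the pH with each conclusion. If all reactions are weak, check enzyme activity, dose and time before proposing an intermediary.
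5. Measure pH in the stimulated fish cells, and deplete caspase-8 and caspase-3 separately. The human enzymes cut the same site, so do not rely on fragment size.
6. Try 5 mM ammonium chloride alongside the acidifying stimulus, confirming that it raises cell pH, to see whether death needs acidity. This also affects upstream signaling, so only the purified reaction isolates cleavage.

Proceed with faster cleavage as a hypothesis to test, and include measurements of caspase-8 activation in the project from the start.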